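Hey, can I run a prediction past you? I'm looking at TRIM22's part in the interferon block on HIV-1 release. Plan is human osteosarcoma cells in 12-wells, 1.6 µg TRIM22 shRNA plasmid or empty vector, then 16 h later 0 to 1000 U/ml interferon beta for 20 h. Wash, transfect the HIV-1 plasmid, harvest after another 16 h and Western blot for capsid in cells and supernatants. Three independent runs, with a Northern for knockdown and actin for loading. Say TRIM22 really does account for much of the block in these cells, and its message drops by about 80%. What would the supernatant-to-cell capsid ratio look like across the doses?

Let's follow the capsid. The plasmid enters a cell, Gag is made, and it then stays inside, is degraded, or buds and matures to p24. Transfection bypasses entry, and dividing released by cellular signal largely cancels differences in delivery and expression. We should count Pr55 and its intermediates in the lysate, since stalled Gag may never become p24, and clear debris so that dead cells don't count as release. Interferon may also reduce Gag synthesis, but that only spoils the ratio if the bands approach background.

Next, is that Gag made in cells that actually lack TRIM22? Two separate transfections could reach different cells, but an 80% drop across the culture means that at least about 80% of the message-producing cells were reached. The hairpin also arrives before interferon, so it intercepts the induced message before much protein accumulates. Its effect should easily last the 52 hours we need. The remaining fifth of the message could still give some restriction at high doses.

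Could the hairpin weaken interferon's action by another route? Empty vector doesn't control for that, but it would have to substantially blunt signalling or silence another major release inhibitor. Nothing here suggests that, and under our assumption it would only add to a rescue we already expect. A second hairpin and a non-targeting one would help establish specificity, without changing the prediction.

So we expect the empty-vector ratio to fall as interferon rises, probably levelling off towards the top dose. The knockdown ratio should start at about the same value, or slightly higher if basal TRIM22 matters, and stay much flatter. The curves should separate clearly at middle and high doses, where knockdown cells release considerably more of their capsid. Some decline towards 1000 U/ml is likely from residual TRIM22 and other interferon effectors, so we should expect substantial rescue, though not necessarily complete rescue.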